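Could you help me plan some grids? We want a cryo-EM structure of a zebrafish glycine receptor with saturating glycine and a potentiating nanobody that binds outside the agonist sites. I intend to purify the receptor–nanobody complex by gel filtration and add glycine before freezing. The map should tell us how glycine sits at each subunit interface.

Incubate with glycine before introducing the nanobody, and keep glycine in the column buffer. In α3β3γ2 GABAA receptors, giving the potentiator α3NB83 first leaves one uncovered pocket closed without visible GABA, whereas giving GABA first yields density in both. Blocked access is likely, but poorly resolved ligand remains possible. Whether your receptor behaves similarly is unsettled, so treat this order as a precaution. Compare all pockets at one contour, especially on subunits the nanobody touches. Saturation and closed lids cannot establish occupancy, so build glycine only where you see its density.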